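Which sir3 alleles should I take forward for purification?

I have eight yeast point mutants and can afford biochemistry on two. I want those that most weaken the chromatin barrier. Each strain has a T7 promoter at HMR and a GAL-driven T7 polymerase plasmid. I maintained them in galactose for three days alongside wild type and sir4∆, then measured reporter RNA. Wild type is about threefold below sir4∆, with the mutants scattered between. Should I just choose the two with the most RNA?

Remeasure before choosing. Three days of polymerase exposure lets even wild-type silent chromatin leak, shrinking what may be a hundredfold or greater initial block to a few-fold. Mild and severe alleles get squeezed together, and their order may partly reflect long-term escape. Rescaling cannot recover the early differences.

Restreak from frozen stocks without galactose. Grow three cultures of each strain in selective 2% raffinose to OD600 0.7, keep a zero-time aliquot, and bring galactose to 2%. First follow wild type and sir4∆ at 0.5, 1, 2, 4 and 8 hours, diluting to keep them growing. Find an early time when sir4∆ is bright and wild type has barely risen. Two hours is likely, though timing can vary with the construct.

Test the whole panel at that time by random-primed RT-qPCR. For each allele, repression is the reporter/control ratio in sir4∆ divided by that ratio in the mutant. Confirm comparable polymerase by immunoblot, and check background in cells lacking it. Then purify the two with reproducibly lowest repression, provided they still make normal amounts of Sir3.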